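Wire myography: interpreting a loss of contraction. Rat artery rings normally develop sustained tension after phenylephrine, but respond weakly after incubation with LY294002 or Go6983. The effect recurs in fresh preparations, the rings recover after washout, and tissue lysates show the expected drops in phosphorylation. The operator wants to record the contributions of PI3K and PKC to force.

Crediting each drug's effect to its labelled kinase can count one mechanism twice. Both compounds reportedly affect L-type calcium channels, which support arterial contraction. Reproducibility, healthy tissue and reduced phosphorylation cannot exclude this.

Repeat with fresh wortmannin and an unrelated PKC inhibitor, titrating each and verifying kinase suppression. Preserved contraction marks the first hit as probably off-target. Apply PMA alone to test sufficiency, and test nifedipine and diltiazem against phenylephrine. Assign kinases only when independent perturbations agree, and check calcium entry and channel knockdown before blaming the channel.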